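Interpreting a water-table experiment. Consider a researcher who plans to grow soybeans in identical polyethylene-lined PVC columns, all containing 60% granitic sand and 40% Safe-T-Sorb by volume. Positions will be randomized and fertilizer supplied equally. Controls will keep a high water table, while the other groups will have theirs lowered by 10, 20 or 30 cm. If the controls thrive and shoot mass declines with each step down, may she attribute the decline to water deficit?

Small plants in a pipe do sometimes reflect the apparatus. Wick-watered soybean in sand and calcined clay becomes stunted and shallow-rooted when the PVC is bare, even where water is plentiful. The clay can also cause trouble, since sand with Turface produces spotted leaves and frequent early death in this system. A reader should therefore check what the columns are made of before interpreting poor growth.

Here, every column has a polyethylene lining, and every column holds the same Safe-T-Sorb mixture, a combination in which soybean reaches maturity in good health. Neither wall nor medium changes between treatments. What does change is the height through which water must rise. Lowering the water table by 10 to 30 cm dries such a column and reduces shoot mass, so a graded decline is the expected response to the treatment.

The ordinary analysis applies. The researcher should dry and weigh the shoots, treat each column as a replicate, and estimate the loss at each depth relative to the controls, with confidence intervals. She should then report the decline as an effect of water deficit.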